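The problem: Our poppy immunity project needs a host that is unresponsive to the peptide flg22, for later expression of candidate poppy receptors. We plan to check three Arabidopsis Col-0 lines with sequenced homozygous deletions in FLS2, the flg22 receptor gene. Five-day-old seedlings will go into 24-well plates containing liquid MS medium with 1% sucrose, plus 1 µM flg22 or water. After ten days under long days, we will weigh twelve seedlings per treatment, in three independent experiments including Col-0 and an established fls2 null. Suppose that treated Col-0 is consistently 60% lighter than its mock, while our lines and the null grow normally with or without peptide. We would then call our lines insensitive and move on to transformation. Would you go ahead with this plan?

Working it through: What could make a responsive seedling look insensitive here? The peptide might run out or degrade over ten days. But 1 µM is around a hundred times the concentration that usually gives clear growth inhibition, and Col-0 ends up 60% lighter under the same conditions in every experiment. Enough active peptide evidently lasts long enough.

The wells might instead cap growth, letting treated seedlings catch up with their mocks. A milliliter of medium holds 10 mg of sucrose, against a few milligrams of dry matter in a seedling of that age, so some late slowing is conceivable. Yet Col-0 shows a large gap in those same wells, and our lines grow normally, so neither a ceiling nor poor health explains their missing response.

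Could a weak residual response be hiding in the scatter? If weights vary by about 20%, then 36 seedlings per treatment give a standard error near 5% on the difference, somewhat more with variation between experiments. We could miss a few percent of inhibition, but hardly a substantial share of 60%. A high dose maintained for days should also favor detecting a weakened receptor. With sequenced homozygous deletions in three lines, all behaving like the established null, there is little room for meaningful FLS2 function. A rapid assay such as the oxidative burst would be very unlikely to change our choice of host.

The remaining thought is whether the lines might be unresponsive because something downstream is broken, which would matter when we add poppy receptors. That would need a second defect in lines whose deletions already explain the phenotype, and it is especially implausible in all three. From what is known of Arabidopsis, losing FLS2 leaves the shared co-receptor and signaling machinery in place. Whether a poppy receptor can work with that machinery is a question for the transformants themselves.

None of these doubts holds up against the controls already included, and I am confident in the interpretation. With those results, I would call the lines flg22-insensitive and go ahead with transformation as planned.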